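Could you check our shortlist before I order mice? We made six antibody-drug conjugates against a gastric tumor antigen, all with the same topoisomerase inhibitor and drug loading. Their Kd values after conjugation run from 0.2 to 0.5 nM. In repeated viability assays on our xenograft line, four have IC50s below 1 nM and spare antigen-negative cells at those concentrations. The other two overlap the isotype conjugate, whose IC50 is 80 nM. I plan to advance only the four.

Your weakest binder has a Kd 160 times lower than the isotype's IC50, so every candidate had ample room to show targeted killing.

An overlap with isotype can mislead when background killing occurs at concentrations too low for an antibody to occupy its target. A moderate binder can then fail in culture and still excel in tumors. To check, estimate occupancy as C/(C + Kd), with C set to the isotype's IC50. Your worst case is 80/80.5, or over 99%. The two inactive conjugates could fill their target long before background killing began, so their failure points to poor payload delivery. Drop them and advance the four as planned.

Compare those four in xenografts at equimolar doses, with the isotype conjugate alongside to establish target dependence. Lower the dose about threefold at a time until they separate, and follow the tumors for six to seven weeks. Choose the one that gives lasting control at a low dose with acceptable tolerability.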